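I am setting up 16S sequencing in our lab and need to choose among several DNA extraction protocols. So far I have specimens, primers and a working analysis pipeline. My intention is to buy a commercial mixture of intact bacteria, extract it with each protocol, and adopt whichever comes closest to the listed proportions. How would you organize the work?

Buy two whole-cell mocks from different suppliers, and check that each is interpretable before ranking anything. A mock can miss its label for reasons peculiar to the product. ATCC's 20-strain mix, for example, can show a roughly fivefold Bacillus excess with otherwise good protocols. With only one mock, you could reward a protocol whose bias happens to cancel such an error.

Process both in duplicate with each protocol, together with blanks and aliquots from at least three individual donors. Sequence matching DNA standards too.

Set expected shares proportional to cell fraction times 16S copies, then calculate genus ratios and Bray-Curtis dissimilarities against them. Aim for about 1.5-fold agreement for DNA and threefold for cells.

When every protocol severely skews one mock the same way yet recovers the other, report both but score only the latter. When everything fails, inspect the shared steps. Weigh blanks and practicality as well, and require protocol differences to be small beside donor differences.

These numbers are provisional, so verify anomalies by qPCR and with a second lot.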